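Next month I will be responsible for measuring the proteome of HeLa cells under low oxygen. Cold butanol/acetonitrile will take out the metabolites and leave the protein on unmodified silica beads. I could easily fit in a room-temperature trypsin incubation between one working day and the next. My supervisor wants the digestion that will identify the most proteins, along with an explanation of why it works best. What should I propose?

I'll propose the rapid protocol, which identifies about 25–30% more proteins from such beads than standard trypsin overnight at room temperature. I'll take up beads holding 100 µg of protein in 100 µL of the supplier's buffer, with 5 mM TCEP and 20 mM chloroacetamide. Heat-stable rapid trypsin goes in at 1:25, for an hour at 60 °C and 1,000 rpm. Then I'll acidify the supernatant with 50 µL of 2.5% trifluoroacetic acid and desalt.

As for why it wins, I have to say that the cause is unknown. Enzyme, dose, buffer, temperature and time all differ, and the overnight method uses less enzyme. I can't claim that heat helps or that long incubation harms. The advantage is also known from just one cell line, though equal-input replicates would show its size in ours.

I can explain why overnight digestion looks better. It has fewer missed cleavages, but those are counted only among peptides we detect. I'll put identifications and sequence coverage first, and adopt the rapid protocol intact.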